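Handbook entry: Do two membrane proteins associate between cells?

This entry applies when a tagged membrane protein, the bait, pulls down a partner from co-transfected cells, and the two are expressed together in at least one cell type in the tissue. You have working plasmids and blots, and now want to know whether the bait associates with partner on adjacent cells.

1. Prepare bait-plus-partner cells as well as bait-only cells. Bait may need partner in its own membrane to capture a neighbour's, so bait-only cells can give repeatable false negatives.
2. Co-culture each with cells expressing a differently tagged partner. Keep that version out of bait cells, so its origin is certain.
3. Precipitate bait and blot for the neighbour's tag, because only it reports association between cells.
4. Compare against no-bait, empty-vector-neighbour and combined-lysate controls to exclude background.
5. Read both mixes before reporting a negative, since this requirement's frequency is unknown.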